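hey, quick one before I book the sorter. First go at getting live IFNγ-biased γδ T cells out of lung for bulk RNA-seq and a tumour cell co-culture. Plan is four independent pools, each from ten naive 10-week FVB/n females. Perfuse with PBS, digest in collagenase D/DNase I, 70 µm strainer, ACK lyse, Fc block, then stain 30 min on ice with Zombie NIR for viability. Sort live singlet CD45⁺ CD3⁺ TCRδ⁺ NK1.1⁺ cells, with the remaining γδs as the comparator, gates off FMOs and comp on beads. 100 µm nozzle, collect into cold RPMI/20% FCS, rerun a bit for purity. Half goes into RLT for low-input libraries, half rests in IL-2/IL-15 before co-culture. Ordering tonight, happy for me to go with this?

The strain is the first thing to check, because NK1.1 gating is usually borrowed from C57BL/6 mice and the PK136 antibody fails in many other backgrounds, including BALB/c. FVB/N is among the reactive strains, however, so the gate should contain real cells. But will they be IFNγ-biased cells? The plan assumes that a marker which stains in two strains means the same thing in both. That feels safe because NK1.1 is a standard marker, and NK receptors and IFNγ so often go together. Yet the link is only a correlation borrowed from C57BL/6.

Reasoning can raise that doubt, but the answer comes only from experimental findings in FVB/n mice, and the evidence so far is thin. In their lungs, NK1.1 favours CD27⁻, IL-17-biased cells, notably Vγ6⁺ cells, the largest γδ subset there. You risk running both the sequencing and the co-culture on roughly the opposite population to the one you want.

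Order anti-CD27 tonight and collect CD27⁺ γδ cells regardless of NK1.1, with CD27⁻ cells as the comparator. CD27 only enriches, so give spare cells from both fractions three hours with PMA, ionomycin and brefeldin A, and stain for IFNγ and IL-17A before making libraries.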